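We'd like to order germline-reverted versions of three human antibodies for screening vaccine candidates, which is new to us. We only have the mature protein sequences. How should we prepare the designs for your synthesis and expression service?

Send us paired heavy and light variable-region protein sequences, ready for codon optimization. Prepare them as follows.

1. Find the closest human V and J alleles with IMGT/DomainGapAlign. Check the original papers too, as published nucleotide sequences or lineage-derived ancestors are better starting points.

2. Revert the V- and J-encoded residues, including CDR1 and CDR2, and undo somatic insertions or deletions.

3. Revert D-encoded residues only where the match is convincing. CDR3 junctions cannot be reliably reconstructed from protein, and vaccine recipients make their own. If HCDR3 drives binding, settle an ambiguous D-J position by searching unexposed human repertoires for the same D motif, spacing and J end, with that position as a wildcard. Count each clonotype once per donor and take the commonest residue, which may be neither mature nor D-encoded. Order two or three variants if counts are sparse, close or inconsistent across donors. Keep the mature residues at the remaining junction positions.

4. Specify one format, usually human IgG1 with the original kappa or lambda type. About 1 mg each is ample for screening. Request SEC analysis, and add Fabs for affinity measurements on multimeric antigens.

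5. Include all three mature antibodies and an irrelevant control. List chain pairings, alleles and uncertain positions, and state that leaders and constant regions need adding.

Reverted antibodies often fail to bind native antigen despite folding well. Conversely, their retained mature CDR3 residues can flatter a candidate, so binding doesn't establish that it will engage real naive B cells. Before choosing a lead, test versions carrying similar HCDR3s from naive repertoires, especially if that loop dominates the contacts.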